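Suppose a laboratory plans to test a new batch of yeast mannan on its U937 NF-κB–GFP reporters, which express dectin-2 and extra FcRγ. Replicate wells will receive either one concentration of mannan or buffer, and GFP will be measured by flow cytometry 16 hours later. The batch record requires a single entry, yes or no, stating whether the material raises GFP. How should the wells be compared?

The batch record asks only whether GFP rises. Extra FcRγ becomes a problem when these reporters must distinguish doses: it makes them brighter and more sensitive, but lifts the baseline and nearly halves their dose information. Such work calls for choosing between lines with and without it by channel capacity.

Here, unstimulated wells of the same line are the right control, because they share that baseline. Take each well's median GFP, compare mannan with buffer across replicates, and enter yes if the mannan wells are reliably brighter.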